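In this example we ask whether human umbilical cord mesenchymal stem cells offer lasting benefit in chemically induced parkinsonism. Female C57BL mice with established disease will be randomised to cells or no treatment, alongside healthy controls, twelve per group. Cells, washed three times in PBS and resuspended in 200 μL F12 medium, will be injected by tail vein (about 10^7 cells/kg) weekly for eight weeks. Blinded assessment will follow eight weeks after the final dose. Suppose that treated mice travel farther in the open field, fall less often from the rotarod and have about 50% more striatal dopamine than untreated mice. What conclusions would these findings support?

I notice that the treated mice receive medium, restraint and eight injections as well as cells, while the comparison group receives none of these. Could the medium do it? F12 contains tyrosine and other nutrients, but 200 μL supplies only micrograms of tyrosine, against the milligrams that a mouse eats daily. Those nutrients would be cleared quickly, and three washes leave little carryover from the culture. I can't see that raising striatal dopamine by half two months later.

Handling deserves a little more thought, because habituation or stress can change open-field activity and willingness to stay on a rod. To explain the whole result, though, a brief weekly injection would have to improve both tasks and substantially raise tissue dopamine, with all three effects persisting eight weeks after the last contact of that kind. A small behavioural contribution is possible, but the full pattern is unlikely. A vehicle-injected group would be tidier, yet I wouldn't expect it to change the reading.

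I also wonder about spontaneous recovery, which occurs in some chemical lesion models. The untreated mice are randomised from the same diseased population and assessed at the same time, so they have the same opportunity to recover. And because treatment begins after disease is established, interference with the initial chemical insult is an unlikely explanation.

I would conclude that repeated intravenous cell treatment improves motor performance and raises striatal dopamine in this model, with benefit still present eight weeks after dosing ends. The healthy controls will show how complete the recovery is, since 50% above a depleted level may remain well below normal. The findings would not establish engraftment, neuron replacement or permanence, nor efficacy in males or patients. Most intravenous cells lodge in the lungs and are soon cleared, so an indirect trophic or immune effect is the likelier mechanism.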